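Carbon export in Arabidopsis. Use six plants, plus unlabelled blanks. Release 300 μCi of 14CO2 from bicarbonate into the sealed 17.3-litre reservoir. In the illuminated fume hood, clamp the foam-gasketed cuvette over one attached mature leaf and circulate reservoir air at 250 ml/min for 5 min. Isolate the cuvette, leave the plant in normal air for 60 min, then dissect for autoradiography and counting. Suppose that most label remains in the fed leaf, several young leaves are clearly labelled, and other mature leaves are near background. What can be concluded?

The pattern looks like movement from a source leaf to sinks, but I want to check whether label could have reached the young leaves through the air. The unlabelled blanks can't tell me, because they share the counting background but not the exposure to a leaking gasket.

The reservoir holds about 17 μCi per litre, so roughly 22 μCi passes through the cuvette during the pulse. A small leak would therefore release a detectable amount. However, escaped gas is diluted and swept away by the hood, and a neighbouring leaf would capture only a tiny fraction. More tellingly, the other mature leaves are illuminated, photosynthesising and on the same plant. They should fix stray 14CO2 at least as well as young leaves do, yet they are near background.

Does that comparison really hold? Young leaves sit at the rosette centre, close to where the petiole leaves the gasket, so their exposure might be greater. But a leak would have to label several of them clearly while sparing the mature leaves around them, across separately clamped plants. That is unlikely in moving air. The mature leaves also can't have hidden their uptake by exporting it, since the fed leaf shows that most fixed label stays put for an hour.

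I conclude that the fed leaf fixed the carbon and exported part of it within about an hour, almost certainly through the phloem, to young leaves acting as sinks. The other mature leaves imported very little, as expected of source leaves. Retention of most label is consistent with storage in starch and other pools over a short daytime chase, and any unevenness among young leaves probably reflects their age and vascular connections. This describes the short-term distribution of newly fixed carbon, while more of the stored label will leave later, especially at night.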